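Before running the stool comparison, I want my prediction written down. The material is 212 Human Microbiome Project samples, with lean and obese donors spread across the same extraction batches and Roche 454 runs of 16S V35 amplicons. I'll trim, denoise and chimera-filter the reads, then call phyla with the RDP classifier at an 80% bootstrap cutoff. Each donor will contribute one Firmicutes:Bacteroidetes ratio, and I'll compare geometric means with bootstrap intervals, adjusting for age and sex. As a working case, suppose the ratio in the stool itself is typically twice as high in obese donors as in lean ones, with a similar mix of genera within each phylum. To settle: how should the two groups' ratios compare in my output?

It helps to follow a 16S gene from the stool to your table. Its cell first sits in a collection container, meets oxygen and cold, and is frozen. Many anaerobes die along the way, but their DNA still counts, and little growth occurs in chilled material. At extraction, a thick-walled Firmicute is less likely to release its gene than a Bacteroides cell is. Storage and lysis can therefore shift the ratio considerably, but to erase your effect they would have to shift it twofold more in one group than the other. With a common collection protocol and shared batches, that is unlikely.

The released gene then has to bind the V35 primers, amplify, survive filtering and be classified. Some taxa do better than others here, and they also carry different numbers of gene copies, so you might worry that the region hides a real difference. But the molecule carries no record of its donor's weight. Since the genus mix within each phylum is similar, each phylum has about the same recovery in both groups. If Firmicutes were recovered half as well as Bacteroidetes, true ratios of 1 and 2 would become 0.5 and 1, leaving the fold difference intact. Hiding it would require the obese donors' extra Firmicutes to belong to poorly detected genera, which your working case excludes. Reads of this length also classify well to phylum at an 80% cutoff.

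I would write down that the obese group's geometric mean ratio will be about twice the lean group's, a difference of about 0.69 in natural log units, even though the absolute ratios may differ from those in the stool. Donors vary widely, so the interval could be broad if the obese group is small, but the estimate should centre near two.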